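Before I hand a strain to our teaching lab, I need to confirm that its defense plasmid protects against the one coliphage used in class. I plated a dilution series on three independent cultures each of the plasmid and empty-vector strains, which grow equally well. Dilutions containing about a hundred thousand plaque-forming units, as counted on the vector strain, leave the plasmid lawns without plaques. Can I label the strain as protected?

Plaques arise when successive infections spread far enough to clear a visible patch. Counts can understate defense when phages produce fewer progeny but still make that patch, so weak results, negative results and rankings call for measuring multiplication in liquid.

Your plaques disappear altogether, and you need only a yes or no. Go ahead with the usual efficiency of plating, dividing defended titer by control titer. Use your detection limit as the numerator and report the ratio as an upper bound. That large reduction demonstrates protection, so label the strain and hand it over.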